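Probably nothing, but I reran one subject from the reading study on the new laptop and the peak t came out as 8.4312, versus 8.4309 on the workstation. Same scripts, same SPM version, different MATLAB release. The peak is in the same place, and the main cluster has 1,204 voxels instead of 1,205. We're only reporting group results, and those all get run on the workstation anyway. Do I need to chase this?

No, you don't need to chase it. A difference of 0.0003 in a t of 8.4 is what you'd expect from different MATLAB releases and processors. Their math libraries round slightly differently, and iterative steps such as realignment and normalization can carry that into the later decimal places. The missing voxel was almost certainly sitting right at the threshold and fell just below it.

Since the group results all come from the workstation, just keep the laptop's version of this subject out of that analysis, and note the workstation's MATLAB release and SPM revision for your methods. I'd only look again if a rerun moved a peak substantially, changed t by tenths, or altered a cluster's size by more than a few percent.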